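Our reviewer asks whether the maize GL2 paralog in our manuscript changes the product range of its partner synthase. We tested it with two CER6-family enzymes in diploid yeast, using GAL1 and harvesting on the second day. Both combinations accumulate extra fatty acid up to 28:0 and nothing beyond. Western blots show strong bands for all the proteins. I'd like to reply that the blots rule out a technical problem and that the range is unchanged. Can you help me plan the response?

The blots establish expression, but the range you see also depends on how the yeast were grown. Maize pairs that stop at 28:0 after galactose induction can reach 30:0 with constitutive expression. I would build the response around that test.

First, reclone the paralog and both synthases under GPD on high-copy plasmids. Use a diploid with its own elongase genes intact, and harvest after 72 hours at 30°C in selective glucose medium. Include empty vector and every gene singly.

Next, check with standards that you can see traces of 30:0 and above. Assess length separately from abundance. A longer product found only with a pair supports extension, and should be reproduced in another diploid background.

The reason this regime helps is unknown. If the reviewer wants the factors separated, compare GAL1 on galactose, GPD on galactose and GPD on glucose, each at 48 and 72 hours.

If everything still ends at 28:0, specify the promoters, media, times and hosts, and leave the role in maize to mutant or complementation evidence.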